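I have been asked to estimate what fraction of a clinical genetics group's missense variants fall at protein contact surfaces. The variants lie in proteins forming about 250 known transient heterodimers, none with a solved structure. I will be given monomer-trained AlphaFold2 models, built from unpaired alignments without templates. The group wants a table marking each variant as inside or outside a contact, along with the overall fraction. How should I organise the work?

Before mapping any variants, I must filter the models by interface energy after constrained relaxation. A misplaced chain gives me the wrong contact residues, and every later number inherits the error. Filtering on interface pLDDT or pTM would be quicker, but across pooled complexes those two are about equal, and each ranks a wrong model over a near-native one roughly three times as often as energy does. Whole-model pLDDT is little help, since the chains in wrong models are mostly folded well.

First, I will run Rosetta FastRelax on every model, constraining backbone and side chains to where they start and leaving constraint ramping off. I will include the input side chains, extra rotamers with -ex1 and -ex2, hydrogen optimisation, and flips of His, Asn and Gln.

Second, I will run InterfaceAnalyzer with REF15 and sort on cross-interface binding energy, with the most negative at the top.

Third, I need my own evidence, because labs do not all see the same advantage. I will have 20–30 similar complexes of known structure predicted with the same settings, process them identically, and grade them by CAPRI criteria. Counting medium and high as correct, against incorrect, I will compare ROC AUCs for energy, interface area, interface pLDDT and pTM, bootstrapping by complex. For interface pLDDT, I will average over residues within 4 Å of the other chain, using zero if there are no contacts. Energy stays as my filter unless a simpler score clearly does as well.

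Fourth, I will test the cutoff on those solved complexes, beginning at −16 Rosetta units and accepting anything at or below it.

Finally, I will map variants onto the contacts of the best accepted model for each pair. Variants with no accepted model will be marked as unassessed, and I will report the fraction among the rest.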